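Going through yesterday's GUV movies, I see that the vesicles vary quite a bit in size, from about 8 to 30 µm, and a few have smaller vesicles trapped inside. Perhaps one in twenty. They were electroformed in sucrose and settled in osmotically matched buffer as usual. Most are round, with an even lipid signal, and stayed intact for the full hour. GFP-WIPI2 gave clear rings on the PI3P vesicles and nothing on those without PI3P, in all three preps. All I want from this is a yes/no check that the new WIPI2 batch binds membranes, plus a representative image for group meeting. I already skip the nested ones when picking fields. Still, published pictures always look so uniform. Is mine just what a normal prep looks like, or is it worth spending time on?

That's what a normal prep looks like, and I wouldn't spend any more time on it. Electroformation gives a broad spread of sizes, so 8 to 30 µm is entirely ordinary, and one nested vesicle in twenty is a good result. Published pictures look uniform largely because people choose a tidy field or crop to a single vesicle. Round vesicles with an even lipid signal that last an hour are all you need.

You also have your answer about the protein. Clear rings with PI3P and none without, across three preps, show that the new WIPI2 batch binds membranes and does so in a PI3P-dependent way. The size range doesn't affect that conclusion, because all of these vesicles are effectively flat on the scale of a protein, and skipping the nested ones is standard practice.

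For group meeting, pick a typical PI3P vesicle or small group, focused at the equator, and put it beside a similarly sized control from the same session. Show the lipid and GFP channels separately, so that people can see there really is a vesicle in the negative panel. Use images taken with the same acquisition settings, apply the same GFP display range to both, and add a scale bar. Put the protein concentration, the PI3P percentage and "representative of three preps" on the slide, and go ahead and use the batch.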